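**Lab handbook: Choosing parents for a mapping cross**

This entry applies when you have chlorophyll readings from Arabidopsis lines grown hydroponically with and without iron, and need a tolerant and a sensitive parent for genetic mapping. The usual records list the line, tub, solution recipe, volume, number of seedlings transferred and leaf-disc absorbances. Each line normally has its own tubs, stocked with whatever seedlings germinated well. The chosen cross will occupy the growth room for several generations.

A ranking taken straight from these readings may select the line that germinated best as the tolerant parent. Fuller tubs tend to stay greener without iron, so you could spend months mapping a difference created at transplanting.

1. **Reconstruct the supply in each tub.** For manganese and zinc, multiply concentration by volume and divide by plant number. Iron starvation induces IRT1, which admits both metals, and NRAMP1, which admits manganese. Their accumulation probably deepens yellowing, and crowding reduces each plant's share.
2. **Compare lines only at matching supply and density.** If the greenest candidates were also the most crowded, regrow them before crossing. Dividing by iron-fed controls cannot remove an effect that arises during starvation.
3. **Retest at one plant per 400 ml, adding containers for replication.** This favours strong symptoms. If space is short, 100 ml per plant throughout still gives clear chlorosis.
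4. **Leave out iron alone.** Keep manganese and zinc at normal Hoagland strength and sulphate sufficient, because diluting both metals or starving plants of sulphur can soften symptoms.
5. **Renew all containers on one schedule.** The effect of renewal is untested, but skipping changes may let manganese and zinc run down.
6. **Measure leaves formed during treatment.** Include iron-fed controls at the same density to reveal naturally dark lines. Extract discs in pure acetone in darkness. Chlorophyll per area is (7.05 × A661.6 + 18.09 × A644.8) × extract volume in ml ÷ disc area, where A is absorbance at the stated wavelength in nanometres.
7. **Cross lines whose contrast persists.** Measure leaf iron, manganese and zinc before describing the trait as better iron acquisition, since colour cannot establish that.

Evidence for the density effect comes from one accession under short days. Pilot several densities to learn its size in our room, and do not apply an assumed correction to old scores.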